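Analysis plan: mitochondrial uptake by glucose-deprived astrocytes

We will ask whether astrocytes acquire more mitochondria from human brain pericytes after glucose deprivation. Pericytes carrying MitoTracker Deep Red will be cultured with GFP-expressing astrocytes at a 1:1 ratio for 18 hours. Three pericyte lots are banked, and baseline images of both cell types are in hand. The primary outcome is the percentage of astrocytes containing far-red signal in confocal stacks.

Only co-cultures whose donors have completed a 24-hour dye washout will enter the analysis. Rinsing clears extracellular dye, but pericytes go on releasing their internal supply. With same-day mixing, this could stain astrocytes throughout the well and obscure any effect of deprivation.

Attached pericytes will therefore be labeled one day ahead (100 nM, 20 minutes, 37°C), rinsed with PBS, washed five times with medium and returned to dye-free medium. At harvest, they will be rinsed again and the pellet washed twice.

Each run will include donors held above astrocytes in 0.4 µm inserts for all 18 hours. For each condition, background will equal the percentage of positive astrocytes beneath stained donors minus that beneath unstained donors. We will require a value near zero, unchanged median fluorescence and bright donor mitochondria. Because evidence for the interval is limited, failure will prompt us to reassess it.

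Dye could still cross cell contacts, so we will look for discrete, moving organelles inside astrocytes and confirm the main finding with a mitochondrially targeted fluorescent protein.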